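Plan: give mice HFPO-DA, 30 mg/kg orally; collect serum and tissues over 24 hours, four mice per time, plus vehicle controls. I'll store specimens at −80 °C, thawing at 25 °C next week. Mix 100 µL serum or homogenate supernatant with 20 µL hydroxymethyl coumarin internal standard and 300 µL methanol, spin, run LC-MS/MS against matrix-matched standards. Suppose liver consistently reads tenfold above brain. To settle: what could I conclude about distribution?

The result would show that HFPO-DA distributes much more to liver than to brain, with roughly tenfold higher total concentrations over the 24 hours after this oral dose.

Loss during storage or thawing is not a credible explanation. HFPO-DA is a perfluorinated ether carboxylate that resists metabolism and hydrolysis, and it is a nonvolatile anion at tissue pH. A week at −80 °C, a thaw at 25 °C and ordinary bench time in methanol should leave it intact. To create this difference, brain samples would have to lose about 90% while identically handled liver samples lost almost none. Matrix-matched standards account for differences in ionization between the tissues.

The pattern fits a protein-bound anion that readily reaches the liver but crosses the blood–brain barrier poorly. I will report concentrations per gram of tissue, the liver-to-brain ratio of areas under the curve, and tissue-to-serum ratios at each time. The serum comparison will show whether liver concentrates the compound above circulating levels. Storage and thawing can go ahead as planned.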